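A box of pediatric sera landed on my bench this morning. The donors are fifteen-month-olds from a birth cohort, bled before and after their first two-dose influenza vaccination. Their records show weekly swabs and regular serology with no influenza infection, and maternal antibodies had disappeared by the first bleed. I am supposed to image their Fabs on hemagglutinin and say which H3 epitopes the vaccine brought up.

With adults I would include older H3 strains, because recalled antibodies can favor the strain that primed them and go unseen on the vaccine protein. These children have no earlier infection or vaccination to recall, so the vaccine H3 is enough. I will complex Fab from each bleed with that trimer, purify by size exclusion, and stain promptly with matched delays. Then I will classify the particles and compare each child's two maps. Newly occupied sites are the detected vaccine response, although an empty site does not prove that no antibody targets it.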